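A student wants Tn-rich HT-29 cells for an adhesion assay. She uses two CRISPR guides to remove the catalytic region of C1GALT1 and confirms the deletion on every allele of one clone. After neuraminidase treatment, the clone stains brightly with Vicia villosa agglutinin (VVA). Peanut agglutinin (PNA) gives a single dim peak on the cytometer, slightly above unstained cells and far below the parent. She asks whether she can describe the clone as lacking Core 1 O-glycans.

**1. When can dim PNA staining in a confirmed knockout represent real Core 1?**

It can when the disrupted gene is the chaperone COSMC (C1GALT1C1). Those cells still make the synthase, and COSMC2, a homolog once presumed to be a pseudogene, appears to keep a little of it working. The evidence is limited to lectin staining, but it means that a COSMC genotype alone cannot establish that human cells lack Core 1.

**2. Could that explain this student's peak?**

No. She deleted C1GALT1, the synthase itself, so a backup chaperone has no enzyme to support. Her dim peak is reasonably read as binding unrelated to Core 1. Knocking out COSMC2 as well would tell her nothing useful.

**3. How should she proceed?**

She should report the clone as lacking Core 1 synthesis and begin the adhesion assay. Her usual validation is sufficient: every allele is deleted, VVA shows exposed Tn, and PNA binding has collapsed even with masking sialic acid removed. There is also no bright subpopulation to suggest contaminating parental cells.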